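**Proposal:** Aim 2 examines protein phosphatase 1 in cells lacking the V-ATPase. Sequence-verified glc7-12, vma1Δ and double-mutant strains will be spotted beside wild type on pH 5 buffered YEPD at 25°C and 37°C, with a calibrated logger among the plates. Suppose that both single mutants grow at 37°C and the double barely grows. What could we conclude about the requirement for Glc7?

**Review:** A cool incubator is the first explanation most people would offer, but your logger covers that. What remains is that a conditional allele is being interpreted away from its standard medium. Its growth may then reflect rescue by the plates, and say little about the allele's usual severity. You could wrongly decide that glc7-12 is a weak allele in your background, or that Glc7 matters at 37°C only when the V-ATPase is missing.

Your supposed outcome is in fact the expected one. Through an unknown mechanism, pH 5 YEPD suppresses glc7-12, leaving the strong defect to emerge in the vma double mutant. You may claim a negative genetic interaction on this medium if the double's relative fitness is below the product of the singles'. You may not infer that the growing single mutant has regained every Glc7 function. Add wild type and glc7-12 on unbuffered YEPD at both temperatures, where failure of the mutant at 37°C would confirm that its growth depends on the buffer.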